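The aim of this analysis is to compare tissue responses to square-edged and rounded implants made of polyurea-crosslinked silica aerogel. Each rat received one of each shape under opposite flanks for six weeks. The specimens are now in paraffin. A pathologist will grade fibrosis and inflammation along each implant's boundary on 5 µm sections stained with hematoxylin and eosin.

All sections will be collected on glass coated with egg albumin to keep the implant attached through staining and coverslipping. Poly-L-lysine, silane and Superfrost slides will be avoided. Although the aerogel survives embedding and cutting, it readily separates from those surfaces in the early staining steps, leaving a void and possibly stripping cells from the boundary being graded. Because this choice rests on sparse evidence, a pilot slide will be viewed before dewaxing and after coverslipping to confirm retention. Empty implant spaces will prompt recutting and will not be graded as resorption.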